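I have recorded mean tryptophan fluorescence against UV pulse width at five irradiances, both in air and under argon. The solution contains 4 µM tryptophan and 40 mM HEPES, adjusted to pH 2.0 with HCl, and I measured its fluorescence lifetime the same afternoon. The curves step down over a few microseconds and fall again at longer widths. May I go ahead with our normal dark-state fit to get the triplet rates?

Yes, you may. Acidic tryptophan curves mislead when buffer is absent or sub-millimolar, because light-driven protonation changes apparently create a microsecond rise that masks the triplet. Your 40 mM HEPES makes that effect negligible, even at pH 2.

Fit the curves globally with a triplet, a radical and a slower dark state. The triplet's amplitude A and relaxation rate λ give its decay rate, λ(1 − A). Below saturation, the intersystem crossing rate is Aλ divided by the product of the excitation rate and your measured lifetime.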